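When does "none added" fail to mean "none present"?

A shortened helicase, an enzyme that separates DNA strands, can run without added ATP after being purified and dialysed overnight. It appears to need no fuel, but has probably kept some bound nucleotide from the cells that made it.

Rhinoceros stem cells are steered toward germ-cell precursors with two rounds of the growth factor BMP4. Some do best when the second round is omitted, possibly because the first provides enough. In each case, the sample's past may have supplied what the experimenter withheld.

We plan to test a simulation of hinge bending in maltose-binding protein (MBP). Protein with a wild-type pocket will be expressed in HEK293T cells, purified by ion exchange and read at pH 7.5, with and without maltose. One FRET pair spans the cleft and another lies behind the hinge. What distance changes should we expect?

This comparison also depends on an untreated sample with a past, and any earlier exposure will shrink the apparent effect.

| Case | Supposed blank | Suspected supply |
|---|---|---|
| Helicase | No added ATP | Retained nucleotide |
| Stem cells | No second dose | First dose |
| MBP | No maltose | Host ligand |

Expect almost no change in either pair. The supposed open distance will be too short across the cleft and too long behind the hinge, so a correct simulation could be rejected.

The fact to learn is that wild-type MBP can purify from these cells already closed. An endogenous ligand apparently persists through extensive washing and ion exchange, even though maltose itself binds with only micromolar affinity. Further dialysis is worth trying for the helicase, but isn't an established cure for MBP. Instead, put W340A in both constructs to weaken binding, and compare plain buffer with 10 mM maltose, well above the new Kd of 280 µM. Look for saturable changes in opposite directions before judging the simulation.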